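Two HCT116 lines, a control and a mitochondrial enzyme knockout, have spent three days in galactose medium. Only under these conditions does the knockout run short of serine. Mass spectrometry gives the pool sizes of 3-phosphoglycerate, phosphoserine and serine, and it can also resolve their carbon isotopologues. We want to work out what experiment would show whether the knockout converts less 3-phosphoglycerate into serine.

Serine inherits its three carbons from 3-phosphoglycerate, so approximately s = p × f, where s and p are their M+3 fractions and f is the share of serine made since labeling began. Glutamine leaves p tiny, burying differences in f, while galactose enters slowly. Glucose raises p within minutes, whereas the defect took days to develop. Therefore, spike [U-¹³C₆]glucose into the existing galactose medium and extract at 10 and 30 minutes. If p is high and matched, compare s directly; otherwise use s/p as an approximation. This compares handling of added glucose and assumes that the block survives the pulse, so check unpulsed pools for agreement.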